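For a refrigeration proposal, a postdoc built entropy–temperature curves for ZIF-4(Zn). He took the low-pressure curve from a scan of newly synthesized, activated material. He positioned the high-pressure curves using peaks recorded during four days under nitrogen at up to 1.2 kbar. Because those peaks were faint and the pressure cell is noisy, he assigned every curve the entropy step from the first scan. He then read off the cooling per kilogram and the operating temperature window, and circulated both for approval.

Neither figure should go into the proposal until the powder from the cell has been characterized as a new material. Nitrogen gets into this framework, and hours of contact can raise its ambient transition by tens of kelvin and cut its entropy step per kilogram roughly tenfold. Some becomes a dense, inactive polymorph, far below the usual recrystallization temperature, and retained gas probably blocks other crystals. The faint peaks may therefore be accurate, and the diagram may exaggerate both the cooling and the window.

Begin with a broad ambient-pressure scan of the recovered sample, followed by quantitative diffraction on either side of its transition. Calculate the active fraction as f = 1 − w(dense) − w(untransformed), with both terms referred to total mass. State ΔS(total) alongside ΔS(active) = ΔS(total)/f, calling the latter a lower bound if some inactive material escapes quantification. Cooling per kilogram of loaded powder must come from ΔS(total).

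Then establish what the exposure changed. Add diffraction across the transition to the calorimetry on unexposed powder, to find how much was inactive from the start. Inspect the particle size, since grains well above 20 μm may not transform. Hold separate fresh portions under nitrogen for progressively longer periods, rescanning each at ambient pressure until the results settle. Allow about a day.

Rebuild the diagram with the post-exposure reference and the measured heats. Derive dT/dp exclusively from pressurized runs, because even the recovered sample can fall off that line, probably through gas loss. Test the slope against Δv/ΔS(active), using the specific volume change Δv, and verify the isobaric heats with isothermal pressure sweeps. If the heat dwindles while the slope barely moves, suspect further deactivation. Repeat this check before reusing stored powder.

If the proposal is really about the empty framework, redo the pressure runs with fresh powder in silicone oil. Regeneration of the exposed sample is unproven, and evacuation is unlikely to reverse the dense conversion.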